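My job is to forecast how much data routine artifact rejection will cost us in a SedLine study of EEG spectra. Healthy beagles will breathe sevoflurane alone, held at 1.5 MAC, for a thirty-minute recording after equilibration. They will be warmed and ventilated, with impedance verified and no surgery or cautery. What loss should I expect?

Electrosurgical interference is the usual fear, but we won't be using cautery.

I am letting a monitor screen a signal that our drug can weaken, and a faint enough signal may be rejected although it is real. In dogs, SedLine sometimes treats heavy suppression that way and sometimes passes it, so deep recordings need the raw trace, suppression ratio and muscle activity to interpret them.

That problem requires substantial stretches of flat EEG, though. With sevoflurane, those appear at around 2 MAC and above. At our 1.5 MAC, the EEG is essentially continuous, muscle activity is low, and artifact is close to zero.

I'll forecast that we keep nearly all thirty minutes, and apply our usual rejection rule before calculating spectra.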